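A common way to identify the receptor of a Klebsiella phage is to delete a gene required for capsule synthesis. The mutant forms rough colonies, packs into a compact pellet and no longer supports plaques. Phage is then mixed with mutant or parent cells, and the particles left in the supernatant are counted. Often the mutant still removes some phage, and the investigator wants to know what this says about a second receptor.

Examine the polysaccharide left on at least two different capsule mutants before interpreting their binding. Roughness shows only that bulk capsule is gone. One mutant, even ΔwcaJ, may keep large polymer and adsorb most phage within an hour, while a lookalike binds almost none.

Extract about 10⁹ CFU of each mutant and the parent with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse. Compare size distributions by 12% SDS-PAGE with alcian blue, and silver-stain LPS separately.

Measure adsorption at matched densities at 10 and 60 minutes, stopping productive hosts before progeny emerge. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).

If binding climbs only where large polymer survives, that polymer is the leading candidate. Binding without detectable polymer justifies testing another receptor with double mutants. Without a gel, state that residual capsular material has not been excluded.

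Findings differ between laboratories, so check your own strain, confirming any polymer's identity with capsule antiserum or a specific depolymerase.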